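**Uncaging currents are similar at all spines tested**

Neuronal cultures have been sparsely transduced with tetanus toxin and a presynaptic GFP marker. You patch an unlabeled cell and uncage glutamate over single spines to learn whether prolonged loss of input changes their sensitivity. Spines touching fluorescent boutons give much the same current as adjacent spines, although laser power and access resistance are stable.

The adjacent spines may have lost their input too. Trace toxin can cleave VAMP2 in boutons with undetectable GFP, so stricter gating cannot isolate working ones.

Repeat the recordings with sister cultures transduced equally sparsely, on the same day, with a marker-only virus. In both conditions, patch GFP-free cells and uncage only at spines touching fluorescent boutons. Compare coverslip means within preparations, and check for differences in network activity.

The extent of this problem is not well documented, so stain a spare coverslip for uncleaved VAMP2 and bassoon before trusting the original null.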